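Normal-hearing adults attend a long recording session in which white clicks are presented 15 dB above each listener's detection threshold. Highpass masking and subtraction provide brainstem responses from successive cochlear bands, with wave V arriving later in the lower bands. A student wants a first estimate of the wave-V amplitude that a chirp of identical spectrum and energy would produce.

Question 1. When does modeling a chirp as simple realignment fail?

It fails when intense low frequencies also drive the base. The chirp probably staggers that drive against on-frequency excitation, shrinking basal responses, especially with pink spectra.

Question 2. Does that apply here?

No. At 15 dB above threshold, excitation spreads little, leaving negligible off-frequency drive at the base.

Question 3. How should the student proceed?

The usual estimate is appropriate. Shift each click band by the chirp's presentation time for that frequency, sum the bands, and compare wave V with the unshifted sum.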